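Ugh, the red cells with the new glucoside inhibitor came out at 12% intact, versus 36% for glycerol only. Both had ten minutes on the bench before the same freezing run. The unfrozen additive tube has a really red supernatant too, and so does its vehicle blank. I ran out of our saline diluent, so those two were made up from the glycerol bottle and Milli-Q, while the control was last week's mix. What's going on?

The Milli-Q is almost certainly the culprit. Glycerol crosses the red cell membrane, so it provides no lasting osmotic support, and without salt the cells swell and burst. Your red vehicle blank shows that lysis happened without either inhibitor or freezing, so the 12% tells you nothing about the compound yet.

Remake the solutions with your usual diluent recipe. If you can't, use 0.9% NaCl (9 g/L) or PBS. With 10x PBS, add one tenth of the final volume, then the glycerol and water to the mark. Make one batch and split it, dissolving the inhibitor in one portion, so that the control matches. Use fresh cells, since today's survivors have already been stressed.

Before freezing, give both mixtures ten minutes with cells on the bench and spin them down. The supernatants should be nearly colourless, with hemolysis below about 1 to 2% by absorbance at 540 nm against a fully lysed sample. Spin them undiluted, because adding plain saline can itself burst glycerol-loaded cells.

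If both are still red, recheck the salt and add the glycerol solution gradually with mixing. If only the inhibitor tube is red, try half and a quarter of the dose. Once both are clear, go ahead and repeat the freeze.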